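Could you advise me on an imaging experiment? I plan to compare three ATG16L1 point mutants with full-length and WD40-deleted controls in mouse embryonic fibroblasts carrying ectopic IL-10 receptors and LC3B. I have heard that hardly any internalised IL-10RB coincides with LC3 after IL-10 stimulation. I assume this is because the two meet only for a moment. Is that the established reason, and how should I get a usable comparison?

You heard correctly: IL-10 alone gives very little overlap. After bafilomycin A1 pretreatment, overlap is substantial with full-length ATG16L1 and lower with the WD40 deletion.

Your explanation is likely, but it has not been established. The drug may lengthen brief encounters by slowing traffic, or it may create overlap by trapping both proteins in stalled compartments. A stronger signal with the drug would therefore not confirm your idea, although the plan is the same in either case.

Pretreat all five lines. As a first attempt, use 75–100 nM for one to two hours, then add 50 ng/ml IL-10 for 30 minutes without removing the drug. Check that these conditions separate your controls before ranking anything.

Score the LC3-positive fraction of receptor vesicles per cell and give the total count too, since the deletion reduces early receptor vesicles. Estimate chance overlap by shifting one channel. Include a drug-only sample, and do not credit IL-10 if that sample has as many LC3-positive receptor vesicles per cell.

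Once the controls separate, calculate (mutant − deletion)/(full-length − deletion) and report it as overlap under bafilomycin.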